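Anyone analysing RNA sequencing would suppose that doubling the total reads doubles every gene's count. Many genes depart from that rule. Dividing them all by one factor per sample therefore leaves patterns tied to library size, which can create or conceal correlations between genes.

Urine chemists divide by osmolality, a measure of overall concentration. Background signals do not dilute with the urine, so after a large drink they seem to surge. Each correction fails because signal and reference do not move together as assumed.

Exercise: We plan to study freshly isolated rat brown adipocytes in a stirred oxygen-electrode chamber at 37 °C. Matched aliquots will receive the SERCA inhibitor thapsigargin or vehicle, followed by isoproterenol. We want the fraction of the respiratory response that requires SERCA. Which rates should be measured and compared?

Solution: A response needs a reference, and a treatment that shifts the reference without shifting the signal equally produces a spurious effect. Resting respiration takes the place of library size or osmolality, though it is subtracted. In cultured UCP1-knockout mouse brown adipocytes, thapsigargin can raise it without raising the stimulated peak. If rat cells behave likewise, which needs checking, a post-drug baseline or an inhibitor-only chamber will overstate SERCA's role.

Measure three rates per aliquot, keeping the chamber adequately oxygenated: before the drug, once its effect has settled, and at the agonist peak. The first two reveal any shift. Define the response as the third minus the first, and calculate 1 − (mean drug response/mean vehicle response). Infer dependence only if this response falls in cells that remain healthy.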